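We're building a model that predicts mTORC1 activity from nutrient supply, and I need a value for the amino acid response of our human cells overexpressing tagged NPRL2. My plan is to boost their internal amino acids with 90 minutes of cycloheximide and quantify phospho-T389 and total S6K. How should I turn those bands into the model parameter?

Get the parameter from direct amino acid add-back instead. Try starving for 50 minutes and replenishing for 10, then divide the replenished phospho-T389/total S6K ratio by that of starved controls.

Cycloheximide leaves all short-lived proteins unreplaced and can rapidly deplete your tagged NPRL2, a component of an mTORC1 inhibitor. Its contribution to activation is unproven, but your model could end up counting inhibitor loss as nutrient sensitivity.

Enter the add-back value as fold recovery from starvation, without extending it above fed levels, and keep the drug data out of that fit.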